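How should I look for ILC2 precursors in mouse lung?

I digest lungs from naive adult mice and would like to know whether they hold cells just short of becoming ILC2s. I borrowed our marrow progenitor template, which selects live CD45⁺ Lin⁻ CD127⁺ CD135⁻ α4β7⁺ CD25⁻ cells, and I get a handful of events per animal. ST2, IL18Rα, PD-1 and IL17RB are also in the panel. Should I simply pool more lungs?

Each event records the proteins a cell carries at one moment in its development, and those proteins change on different schedules. In mouse marrow, α4β7 wanes when IL17RB comes on, and PD-1 is lost next. IL18Rα lasts through both changes, disappearing only once ST2 is present. Your template thus favors early progenitors, and pooling would not correct that bias.

Try these steps on your existing files.

1. Keep live, single CD45⁺ Lin⁻ CD127⁺ CD135⁻ cells, with no restriction on α4β7.
2. Replace the CD25⁻ gate with ST2⁻ IL18Rα⁺. Some ILC2s lack CD25 and would otherwise pass as precursors.
3. Select PD-1⁻ IL17RB⁺ cells, using fluorescence-minus-one controls.
4. Display their α4β7 to see how many your old template rejected.

These gates come from marrow. Lung has a similar population, but its identity is less certain, so treat the cells as candidates. Check that digestion spares your epitopes, and that a separate aliquot lacks T-bet and RORγt in this gate. Then grow sorted cells on OP9-DL1 with 20 ng/ml IL-7 and 50 ng/ml SCF, looking for mostly CD25⁺ ICOS-high progeny after five days.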